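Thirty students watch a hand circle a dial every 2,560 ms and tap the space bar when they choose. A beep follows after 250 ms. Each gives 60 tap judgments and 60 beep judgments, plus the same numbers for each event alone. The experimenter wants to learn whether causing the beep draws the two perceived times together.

Put the tap at zero. A student's baseline biases and variances define the sensed times A ~ Normal(bA, vA) and O ~ Normal(250 + bO, vO), with densities fA and fO. Three things could happen next.

If the requested signal is reported faithfully, these densities describe the data.

If the events are confused on a fraction p of trials, taps follow (1 − p)fA + p·fO and beeps follow the reverse. The tap mean becomes bA + p(250 + bO − bA), and the beep mean falls equally. Thus p = 0.04 imitates about 10 ms of binding per event.

If the student infers causation with prior c, Bayes' rule gives q = cL/[cL + (1 − c)/T]. Here L is the Normal(0, V) density at D = O − A, V = vA + vO + s², and conventionally s = 10 ms and T = 250 ms. The integrated times, A + D·vA/V and O − D·vO/V, are chosen with probability q or blended with the raw signals at weight q.

Means cannot separate the last two accounts. Maximize each student's likelihood over all trials, simulating 100,000 pairs for causal inference, and compare the accounts by AIC. Report p and how many students each fits best.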